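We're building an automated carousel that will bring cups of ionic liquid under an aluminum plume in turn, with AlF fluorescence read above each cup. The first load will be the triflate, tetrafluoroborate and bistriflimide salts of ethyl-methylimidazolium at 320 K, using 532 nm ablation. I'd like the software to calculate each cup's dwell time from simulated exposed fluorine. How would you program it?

Have it use a table of measured responses. Your rule would linger needlessly on tetrafluoroborate, which rivals bistriflimide despite much lower exposure, and shortchange triflate, whose signal is 10–15 times below bistriflimide's.

Program a preliminary circuit at about 42 J/cm² so that triflate can be quantified, returning to bistriflimide between cups. Store each integrated signal and its noise. Then set dwell time to preliminary time × (target signal-to-noise / measured signal-to-noise)². Label the output "AlF yield," since calling it exposure would take separate evidence, and make that circuit mandatory for every new load.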